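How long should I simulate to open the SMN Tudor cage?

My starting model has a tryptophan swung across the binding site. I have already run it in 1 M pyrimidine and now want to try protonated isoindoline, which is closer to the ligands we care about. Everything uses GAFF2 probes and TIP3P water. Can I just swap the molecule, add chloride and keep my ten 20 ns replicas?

That length is reasonable if you discard the first half of each replica, but test the new probe's mixing first. You might expect cations to avoid one another. In this model, though, isoindoline can form π-stacks, probably helped by chloride screening. Your cage then experiences less than the nominal 1 M, and running longer won't remove the attraction.

Take one trial trajectory and compute the RDF between aromatic ring centroids. A big peak at 3.5–6 Å, together with stacks that survive over many frames, calls for a correction.

Put a zero-charge dummy on each centroid and assign a dummy–dummy Lennard-Jones potential with Rmin = 12 Å and ε = 0.0001 kcal/mol. That costs about 53 kcal/mol at 4 Å but just 0.4 at 6 Å. Explicitly zero its cross terms with everything else, or the combining rules will make it repel your tryptophan too. The new RDF should lose the peak and flatten near one.

Support for this is narrow, coming from brief runs with one probe and force field, so leave the dummy out if your trial mixes well.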